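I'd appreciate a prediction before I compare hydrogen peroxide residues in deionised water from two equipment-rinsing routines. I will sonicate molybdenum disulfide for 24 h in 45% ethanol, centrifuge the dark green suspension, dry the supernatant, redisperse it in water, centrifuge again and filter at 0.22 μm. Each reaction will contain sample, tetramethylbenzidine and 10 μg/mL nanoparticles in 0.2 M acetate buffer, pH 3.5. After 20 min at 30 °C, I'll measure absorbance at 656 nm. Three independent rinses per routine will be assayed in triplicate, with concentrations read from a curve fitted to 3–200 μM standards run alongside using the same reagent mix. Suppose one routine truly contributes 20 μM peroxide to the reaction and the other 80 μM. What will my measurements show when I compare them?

I'm relying on molybdenum disulfide to act as a peroxidase mimic, using peroxide to oxidise tetramethylbenzidine to its blue product. Acetate at pH 3.5 suits that reaction, and 656 nm is close to the product's absorption maximum.

My first thought is whether the preparation could supply colour of its own. Prolonged sonication can generate some peroxide, and the particles absorb red light. But drying should remove most of that peroxide along with the ethanol, and particles at 10 μg/mL should add only a modest background. Whatever remains enters standards and samples equally through the shared mix. It would have to use up much of the dye or the absorbance range to hide a 60 μM difference, which seems unlikely.

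Next I wonder about the shape of the response. Filtration loses some catalyst, peroxide can slowly oxidise the sulfide, and the rate may begin to saturate at high peroxide. The standards experience all of this too, and both 20 and 80 μM lie well inside their range. The curve would have to be nearly flat between those values to spoil the comparison, whereas ordinary curvature just needs a fit that follows it.

Could the rinses differ chemically from the standards? Iron or another oxidant could add colour, but one routine would have to leave enough to mimic tens of micromolar peroxide. These are deionised water rinses in strong buffer, and nothing described suggests such contamination.

I therefore expect the 80 μM routine to give clearly bluer reactions and higher absorbance, with the curve returning about 20 and 80 μM, a roughly fourfold difference. The raw absorbance ratio will probably be below four because of background and curvature. Those are concentrations in the reaction, so multiplying by the sample dilution factor gives the residues in the rinse water.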